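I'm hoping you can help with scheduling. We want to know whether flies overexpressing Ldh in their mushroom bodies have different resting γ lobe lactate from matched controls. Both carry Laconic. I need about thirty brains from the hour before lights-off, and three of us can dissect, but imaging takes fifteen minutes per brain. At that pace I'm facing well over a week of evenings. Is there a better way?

Collect them together and fix them, because relative resting differences remain readable without live imaging. Dissect in PBS with short, equal delays, then give every brain 35 minutes in ice-cold 4% paraformaldehyde. Rinse, mount identically, and compare γ lobe YFP/CFP, using one background-corrected value per brain. Higher ratios mean less lactate.

Process brains bathed in 40 mM lactate or PBS alongside them. Lactate must lower the ratio, or a null result tells you nothing. Slide lifetime is not established, so if you wait overnight, store samples and controls together in darkness at 4°C.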